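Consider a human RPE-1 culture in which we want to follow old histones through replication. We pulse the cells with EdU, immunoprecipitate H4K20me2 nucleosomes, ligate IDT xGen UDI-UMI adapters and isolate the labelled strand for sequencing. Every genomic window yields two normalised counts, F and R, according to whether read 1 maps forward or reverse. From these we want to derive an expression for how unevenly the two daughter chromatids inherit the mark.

The customary expression, (F − R)/(F + R), assumes that read 1 matches the labelled strand, but these adapters reportedly deliver its complement. Let W and C be the true nascent forward and reverse signals, so the desired quantity is (W − C)/(W + C). Complementary readout gives W = R and C = F. Substituting yields **(R − F)/(R + F)**, the customary expression times −1. Omitting that factor exchanges leading and lagging.

Because the premise rests only on a methods note, test it with identically processed mouse MCM2-2A cells, whose H4K20me2 should favour the leading strand.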